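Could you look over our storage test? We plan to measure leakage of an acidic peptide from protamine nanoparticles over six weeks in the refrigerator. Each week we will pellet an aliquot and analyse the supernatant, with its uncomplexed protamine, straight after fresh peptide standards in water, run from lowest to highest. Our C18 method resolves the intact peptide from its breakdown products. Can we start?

Most people would ask whether degraded peptide will be counted as intact, but your separation covers that. I am more interested in the strong and weak solutions, differing in composition, that take turns on the same surfaces. A large surface offers countless feeble contacts, which together can hold material back and put signal where it doesn't belong. Microscopists meet something similar when they embed microbes in agarose before labelling: the background rises, possibly because the gel keeps dye.

Your equivalent of the gel is the HPLC flow path. Residue from the top standard could land in the first supernatant, while losses from the standards would flatten the curve. Both errors exaggerate free peptide, so you might reject a formulation that stores well.

Acidic peptides can carry into the following injection, especially with little or no protamine present, and raising the acetonitrile may not stop it. Adding protamine can, although the evidence is narrow and the mechanism unproven. Remove the particles first, so that you don't disturb binding. Then add 10 µL of 1.5 mg/mL protamine to 190 µL of each standard and supernatant, giving an extra 75 µg/mL. Check for cloudiness and coelution. Before week one, run a protamine-only blank after the spiked top standard, and increase the spike if appreciable peptide appears.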